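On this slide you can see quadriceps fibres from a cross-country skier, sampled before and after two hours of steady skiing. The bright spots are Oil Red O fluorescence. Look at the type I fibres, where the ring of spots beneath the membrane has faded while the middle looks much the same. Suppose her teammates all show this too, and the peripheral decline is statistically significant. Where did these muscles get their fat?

A quick answer of "from the edge" could overlook an equally large proportional loss in the middle. Oil Red O may show you only half the droplets, or fewer, and it weights the picture towards the periphery. Adding skiers will not help, because you would be measuring the same distortion more precisely.

So what do you do? Cut more sections, fix them, and place the before and after samples on one slide. Label fibre type and laminin, apply BODIPY 493/503 for 20 minutes in the dark, and image within a day. Draw a band 2 µm deep, and try 5 µm as well. Holding thresholds constant, divide stained area by region area and multiply by 100. Now test the region-by-time interaction, which asks whether edge and middle really changed differently.

Bear in mind that the evidence is slim and BODIPY is not proven correct, so electron microscopy is a valuable check. If you can do neither, say that peripheral staining fell and that central depletion could have been missed. You cannot claim preferential use.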